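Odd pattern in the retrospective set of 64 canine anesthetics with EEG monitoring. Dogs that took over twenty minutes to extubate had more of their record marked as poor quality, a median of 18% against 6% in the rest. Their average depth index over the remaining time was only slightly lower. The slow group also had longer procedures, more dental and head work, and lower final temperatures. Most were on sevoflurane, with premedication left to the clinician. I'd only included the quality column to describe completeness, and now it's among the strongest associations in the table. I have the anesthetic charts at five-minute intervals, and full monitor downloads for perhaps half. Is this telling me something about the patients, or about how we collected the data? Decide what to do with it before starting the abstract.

Most likely it's about collection. Dental and head work disturbs electrodes, and those longer, colder cases would wake slowly anyway. I'll treat signal quality as an exploratory finding and keep my planned primary analysis.

One patient explanation deserves a check, though. In dogs, SedLine sometimes flags heavily suppressed EEG as artifact. If our monitor does this, the missing stretches could be the deepest ones, making the slow group's average index look too light. Heavy suppression can also pass unflagged, so the quality column can't stand in for depth.

First I'll recalculate quality over maintenance only, since a long emergence could itself add movement artifact. Then I'll compare within head and other procedures, and model log extubation time against quality, duration, procedure site and final temperature. That is about all 64 dogs will support, so premedication goes in a sensitivity analysis.

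The downloads should discriminate best. I'll start with ten, blinded to recovery, and inspect each dropout and the minutes around it before scoring the rest. Abrupt noise or rising impedance during handling means collection. A nearly flat trace with little muscle activity and acceptable impedance suggests depth, especially with increasing suppression beforehand and high sevoflurane or low pressure on the chart. I'll compare suppression time with and without the flagged stretches, and check whether dogs with downloads resemble the others.

If adjustment removes the association, it gets one sentence as a limitation. If dropouts follow suppression, I'll report that the index was preferentially lost during deep anesthesia. If it stays unclear, I'll give both medians, name the confounders and make no claim that depth was similar.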